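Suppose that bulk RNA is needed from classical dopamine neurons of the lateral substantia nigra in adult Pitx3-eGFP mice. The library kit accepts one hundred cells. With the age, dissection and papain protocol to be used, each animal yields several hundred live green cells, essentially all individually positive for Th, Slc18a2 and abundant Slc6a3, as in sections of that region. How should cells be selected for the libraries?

Low yield is the customary anxiety, but several hundred cells comfortably meet this kit's requirement.

The tempting method is to let one fluorescent label stand for a cell type. That fails when other populations carry the label into the sample and lend the target their transcripts. In whole adult midbrain, Pitx3-eGFP marks mostly medial neurons low in the transporter Slc6a3, roughly half of them non-dopaminergic. Isolation can raise them from about a tenth of labelled cells to over half, so such pools need a second identifier and comparison with tissue.

For that error to arise, however, those neurons must be in the suspension. Here three independent markers identify essentially every green cell as the intended type, both in place and after this very preparation. Another reporter would have nothing appreciable to exclude.

Gate on scatter, singlets, live nucleated cells and GFP, and collect one pool per animal.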